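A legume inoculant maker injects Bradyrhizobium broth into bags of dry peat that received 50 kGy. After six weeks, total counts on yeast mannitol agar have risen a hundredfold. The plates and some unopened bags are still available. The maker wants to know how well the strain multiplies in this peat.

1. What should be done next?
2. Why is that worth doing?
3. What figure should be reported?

1. Identify each colony type by strain-specific PCR. Also inject spare bags with sterile broth alone, store them identically and plate them throughout six weeks, holding the plates for two weeks.

2. Even 50 kGy does not guarantee sterile peat. A few survivors can multiply in the moistened bags, and this agar lets them form colonies alongside Bradyrhizobium.

3. Report the total per dry gram multiplied by the fraction confirmed as the strain, and compare that with its starting count. Without either check, the hundredfold rise does not show that Bradyrhizobium multiplied.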